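Switching something off usually leaves a little activity, and a detector with a low threshold can make that little look like a lot. Consider a fluorescent reporter that must be spliced to work. With one key splice-site base changed, it can still light up many cells, probably because good flanking sequence and plentiful plasmid allow sufficient splicing. The percentage of positive cells may approach normal without showing that brightness does.

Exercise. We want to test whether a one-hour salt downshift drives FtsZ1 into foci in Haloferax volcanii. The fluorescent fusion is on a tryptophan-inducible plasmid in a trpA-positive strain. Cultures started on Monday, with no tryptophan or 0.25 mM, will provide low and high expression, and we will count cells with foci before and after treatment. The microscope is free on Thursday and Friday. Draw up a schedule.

Solution. The design trusts a repressed gene to give an empty starting point, although even slight output can fill a positive-or-negative score. The uninduced promoter, which leaks in stationary phase, corresponds to the weakened splice site. Self-assembly probably lifts its product over the threshold, as plasmid abundance does for the reporter. By Thursday most cells in both cultures will already have foci, so a real salt response could be missed.

Unlike the reporter's background, this one can be grown out. Uninduced spots, although just as widespread, are small, multiple and some ten times fainter, and clear in about 12 hours of regrowth. The single bright foci from continuous induction often survive 18 hours and are probably aggregates.

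Therefore omit tryptophan on Monday. Dilute on Thursday evening, inducing parallel cultures at several doses up to 0.25 mM. Treat on Friday, after 12 to 18 hours, using only doses whose untreated cells lack bright single foci. Record spot intensity and number, keeping rings in their own category.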